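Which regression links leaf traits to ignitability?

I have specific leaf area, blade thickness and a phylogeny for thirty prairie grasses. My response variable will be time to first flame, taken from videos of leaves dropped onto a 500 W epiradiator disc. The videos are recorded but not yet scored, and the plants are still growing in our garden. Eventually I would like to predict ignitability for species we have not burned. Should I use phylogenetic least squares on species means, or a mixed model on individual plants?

Either could be reasonable, but first find out whether your videos contain a delay. Grass blades dropped straight onto that disc can ignite instantly. If yours did, the response is mostly handling and scoring noise, and either model could give flat slopes even when thickness really matters.

Step through clips from contrasting species. If flame arrives within about the time taken to deposit the leaves, no transformation will recover the differences. Measure again under weaker heating, as follows.

First, mount a sample platform of 2-mm wire mesh about 1 cm clear of the disc. With nothing on it, a thermocouple there should read 370–400 °C. Maintain a vertical airflow of 0.1 m/s. Fire-season grasses should then take something like one to four seconds to light.

Next, standardise portions at 0.2 g of 2-cm lengths, since tiny portions may fail to catch and big ones add a pile-height effect.

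Then test both ends of your trait range, because support for these settings is slim. Dry, thin blades must remain unlit well beyond placement and for many frames, while moist, thick blades must still produce flame. Move the platform up if the former fail and down if the latter fail. Use that single height throughout, and let the variance in these runs set the number of plants.

For each plant, burn fresh leaves stored sealed for up to 48 hours, and leaves dried at 70 °C for 48 hours or longer. At 25 frames per second, the delay is the frame count from placement to flame multiplied by 0.04 s.

Finally, calculate moisture as (fresh mass − dry mass)/dry mass and its effect as fresh minus dry delay. Model the two delays separately, since water could otherwise pass for a structural effect. Fit the regressions once a histogram shows no heap at your timing limit, and restrict predictions to leaf ignition under these conditions.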